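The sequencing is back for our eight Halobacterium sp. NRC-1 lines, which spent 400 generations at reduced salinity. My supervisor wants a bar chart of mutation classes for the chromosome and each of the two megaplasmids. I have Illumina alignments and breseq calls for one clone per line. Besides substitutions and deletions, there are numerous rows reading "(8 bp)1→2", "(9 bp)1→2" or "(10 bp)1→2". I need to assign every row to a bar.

I should keep those rows out of the small-indel bar for now. Their lengths match the targets that Halobacterium's insertion sequences duplicate, and breseq can leave the intervening kilobase or so unmentioned. Taken literally, they could make transposition look rare.

I will chart them as inferred element insertions, once per site, and then check whether clipped reads enter opposite element ends from the two flanks. For each length, I will also run long-extension flanking PCR against the ancestor, expecting roughly 0.5–2 kb extra. Any site showing only two adjacent copies goes back among the indels.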